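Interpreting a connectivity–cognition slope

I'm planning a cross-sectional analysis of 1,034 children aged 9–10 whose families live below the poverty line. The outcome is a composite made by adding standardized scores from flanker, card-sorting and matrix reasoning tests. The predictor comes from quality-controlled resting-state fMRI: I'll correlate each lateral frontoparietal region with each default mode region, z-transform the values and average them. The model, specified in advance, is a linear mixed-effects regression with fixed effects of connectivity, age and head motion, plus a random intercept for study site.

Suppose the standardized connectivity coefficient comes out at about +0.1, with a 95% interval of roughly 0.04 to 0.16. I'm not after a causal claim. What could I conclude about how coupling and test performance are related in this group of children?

I'll start with the size of the effect. With both variables standardized, a slope of 0.1 corresponds to roughly 1% of the variance in performance. The standard error for 1,034 children should be about one over the square root of that number, or 0.03, which fits the interval.

Could a few extreme children create that slope? It requires a sum of standardized cross-products of roughly 100. A child three standard deviations out on both measures contributes about 9, and one at four contributes about 16. I would therefore need six to twelve such children, all pulling the same way, to explain the whole effect. Averaging many connections and three tests, after scan quality control, makes that unlikely. One or two might shift the slope by 0.01 to 0.03, which wouldn't reverse it.

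I also wonder about motion, which can raise apparent coupling between networks. Children who move more tend to score lower, though, so any bias surviving quality control and adjustment would more plausibly pull the slope negative. Ordinary measurement noise would also shrink it. If reliability were roughly 0.5 for connectivity and 0.8 for the composite, the underlying association might be nearer 0.16, which is still small.

So I would conclude that, among these children living in poverty, higher frontoparietal–default mode coupling is weakly associated with better test performance, after accounting for age, motion and site. One standard deviation more coupling goes with about 0.1 standard deviations better performance, plausibly 0.04 to 0.16, provided the summed composite was itself standardized. Higher coupling here could mean either more positive correlation or weaker anticorrelation. The result argues against an average negative slope in this group, but it predicts little about any individual child, and showing that it differs from the slope in better-off children would require a direct comparison.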